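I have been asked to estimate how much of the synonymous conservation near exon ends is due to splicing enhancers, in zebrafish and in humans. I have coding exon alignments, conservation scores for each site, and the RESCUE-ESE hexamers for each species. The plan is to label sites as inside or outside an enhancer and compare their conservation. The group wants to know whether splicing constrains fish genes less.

Everything rests on those labels, and I doubt the zebrafish list can supply them. Most of its hexamers are C-rich and A-poor, unlike many verified enhancers, and they favour amino acids that zebrafish avoids near boundaries. Fish boundaries themselves look mammalian, so mislabelled sites could masquerade as weaker constraint.

Before labelling, I will compare the base composition of shared and species-specific motifs with coding sequence and verified enhancers. Then I will regress amino acid frequencies on boundary distance over codons 2 to 34, using halved internal exons. I will score each amino acid's codon excess in each list against random sets drawn at genomic codon frequencies. Scores and slopes should have a negative rank correlation.

If slopes agree between species but the fish list gives a positive sign, I will label both genomes with the shared hexamers, then with the human list, testing each the same way first. Neither is proven in fish. Suspect motifs get their own table, and I will distrust any difference in constraint that changes with the list.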